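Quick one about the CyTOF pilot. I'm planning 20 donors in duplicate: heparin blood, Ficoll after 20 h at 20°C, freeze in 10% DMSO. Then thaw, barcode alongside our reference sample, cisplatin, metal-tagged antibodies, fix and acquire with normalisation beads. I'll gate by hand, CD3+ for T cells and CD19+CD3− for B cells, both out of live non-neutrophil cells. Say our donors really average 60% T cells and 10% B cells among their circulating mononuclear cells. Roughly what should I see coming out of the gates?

Let's start with what we count: metal signals on intact, cisplatin-low cells, divided by all live non-neutrophil events. After 20 hours, some neutrophils become light enough to stay in the Ficoll layer. They could substantially dilute our percentages, but we exclude them from the denominator, provided we use a marker such as CD66b rather than relying on CD16, which falls as they age.

Next, could we lose cells or their markers selectively? CD3 and CD19 hold up well overnight at room temperature and through freezing, unlike labile markers such as CD62L. Monocytes are more vulnerable, but if they make up 20% and we lose a quarter, our T cells only move to about 63% and our B cells to 10.5%. We would need much heavier selective loss to change the picture. Dead cells can bind antibodies nonspecifically, but cisplatin removes them, and since we fix afterwards, it still reports viability as long as our barcoding is a live-cell method.

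We should see roughly 60% T cells and 10% B cells on average, with T cells perhaps shifted by a few points, B cells by a point or two, and wider variation between individual donors.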